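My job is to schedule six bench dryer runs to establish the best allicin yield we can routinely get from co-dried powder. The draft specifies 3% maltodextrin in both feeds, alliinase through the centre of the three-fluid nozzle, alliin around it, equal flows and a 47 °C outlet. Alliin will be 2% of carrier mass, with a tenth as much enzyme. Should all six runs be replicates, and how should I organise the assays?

Variable heat damage is the obvious concern, but at a 47 °C outlet in maltodextrin the enzyme should survive almost intact.

What bothers me is that every run puts the catalyst in the last part of the droplet to dry, with its reactant close by. Small molecules move quickly enough to reach such a wet pocket and be consumed before there is any powder. Replication can't expose a loss that all the replicates share.

Here, alliin probably diffuses inward to alliinase that is still active. Whatever the exact route, enzyme in the centre gives over a fifth less allicin than enzyme outside. Six runs could agree beautifully, and I would report an avoidably low mean as our best.

So the draft changes first: alliin goes through the inner channel and alliinase through the outer, at 2.5 mL/min each. Four runs will be independent batches made that way, from fresh feeds. The other two will dry enzyme alone and alliin alone, for a reference blend at matching loadings. I'll seal every powder dry on collection, so that waiting for analysis adds no loss. Each assay session will include the blend, with an hour for conversion after dissolving, and I'll report the mean and spread of the four batches against it.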